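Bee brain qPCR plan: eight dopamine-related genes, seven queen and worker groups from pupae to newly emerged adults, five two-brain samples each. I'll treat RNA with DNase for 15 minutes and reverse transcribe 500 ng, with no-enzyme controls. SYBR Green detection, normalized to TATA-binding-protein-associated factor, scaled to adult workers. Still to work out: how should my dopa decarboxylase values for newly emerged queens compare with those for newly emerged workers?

Each value is a ratio, so a caste difference in the reference transcript would shift the result. Cancelling a twofold rise in dopa decarboxylase would require the reference also to be twice as abundant in queens, a full cycle earlier. Drift across metamorphosis is plausible, but this comparison uses the same tissue at the same stage, where such a large shift in a general transcription factor is less likely. With a fixed 500 ng input, the raw reference Cq values provide a useful check.

Dopa decarboxylase also serves cuticle tanning, so attached epidermis could add transcript around emergence. Clean brain dissection should keep that contribution small.

Biologically, young queens have substantially more brain dopamine than workers, which favours greater expression of its synthetic enzymes. The relationship need not be proportional, however, because tyrosine hydroxylase usually limits synthesis, and precursor supply, storage and breakdown also contribute.

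The likeliest result is that newly emerged queens read modestly above newly emerged workers. With those workers set to 1, a rough expectation is 1.5–2, although the size is uncertain and a small difference may not be resolved. Provided reference Cq values are similar between castes, that can be read as higher relative transcript abundance in queen brains.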